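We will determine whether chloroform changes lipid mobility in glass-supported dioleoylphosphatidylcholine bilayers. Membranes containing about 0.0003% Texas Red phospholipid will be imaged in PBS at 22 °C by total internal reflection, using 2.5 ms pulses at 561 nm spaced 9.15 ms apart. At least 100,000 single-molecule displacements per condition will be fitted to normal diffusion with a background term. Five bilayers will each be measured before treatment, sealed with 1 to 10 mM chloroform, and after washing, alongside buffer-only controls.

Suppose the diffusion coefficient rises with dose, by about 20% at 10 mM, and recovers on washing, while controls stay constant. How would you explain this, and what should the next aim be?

The best explanation is that chloroform reversibly fluidises the bilayer. The next aim should be to test whether faster diffusion tracks looser lipid packing, and whether it persists in membranes containing cholesterol.

Chloroform is small and hydrophobic, so it partitions into the membrane, separates neighbouring lipids and lowers resistance to lateral motion. Washing draws it back out. Dioleoylphosphatidylcholine is already fluid at 22 °C, so a modest rise is reasonable and requires no phase transition.

Evaporation might seem a concern, but the samples are sealed, and any loss would understate the effect of the nominal dose. Recovery on washing argues against lipid extraction or lasting damage, while steady controls argue against drift. The displacement counts give ample precision for a 20% change, with the five bilayers serving as the independent replicates.

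For the follow-up, measure packing with Laurdan over the same doses, then repeat both measurements with increasing cholesterol. This would connect mobility to membrane structure and show whether the effect extends to compositions closer to those of cells.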